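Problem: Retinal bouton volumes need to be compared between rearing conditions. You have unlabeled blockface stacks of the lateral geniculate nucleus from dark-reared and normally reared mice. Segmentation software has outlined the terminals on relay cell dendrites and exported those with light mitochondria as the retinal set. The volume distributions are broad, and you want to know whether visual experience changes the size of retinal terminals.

Check the entire surface of each exported terminal for an incoming synapse, and remove any that both receives and makes one. Such terminals are F2 boutons, which belong to interneuron dendrites. Their mitochondria can be light and their volumes resemble retinal ones, so they need not stand out in a histogram. A change in their size or number could pass for retinal plasticity, or conceal it.

Next, apply the same check to terminals with ambiguous mitochondria, and trace all remaining candidates. Exclude those arising from dendrites with presynaptic sites. Retain those on axons whose mitochondria stay pale, and flag the rest as unresolved. Set no minimum volume, since that would drop small retinal boutons and bias the very quantity you are comparing.

Compare the groups with and without the unresolved terminals, matching branch order and dendrite type. Describe any unscreened set as only putatively retinal.

Reports of this overlap are inconsistent across labs. Test your own staining by scoring the mitochondria of confirmed interneuron terminals blind in both groups.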